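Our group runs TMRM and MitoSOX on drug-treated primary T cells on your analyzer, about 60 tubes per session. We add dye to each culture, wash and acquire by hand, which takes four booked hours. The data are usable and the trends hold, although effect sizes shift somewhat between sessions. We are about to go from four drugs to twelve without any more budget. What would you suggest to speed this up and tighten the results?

I would move the staining into 96-well plates and do the preparation before your booking starts, so that you pay only for acquisition. Your assay works, and the shifting effect sizes probably reflect donor differences and variation in dye loading and waiting time.

1. Treat and stain in round-bottom plates at about 200,000 cells per well. Add dye from a master mix with a multichannel pipette, and wash by spinning the whole plate. Smaller volumes also save reagent.
2. Try 10 to 20 nM TMRM for 30 minutes at 37°C and leave it in during acquisition, which removes a wash and the drift as dye leaks out. Use about 1 µM MitoSOX for 20 minutes, then wash once. Keep the dyes in separate wells because their emissions overlap.
3. Stagger staining in blocks of about 24 wells, so that every sample waits a similar time. Include vehicle in each block and vary the drug order between sessions.
4. Stop at 5,000 to 10,000 live singlets, which is plenty for a median. Resuspend in 150 to 200 µL, with DAPI or a far-red viability dye.
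5. Use a plate loader if one is available, or transfer to cluster tubes by multichannel. At 45 to 60 seconds each, 180 samples take two and a quarter to three hours, with a colleague staining the later blocks.
6. Keep a saved template and set the detectors to the same bead targets each session. Include FCCP for TMRM and antimycin A for MitoSOX, each at about 5 µM.
7. Run all twelve drugs on the same donor in one session, at a fixed time after activation or thawing. Express medians relative to that block's vehicle, and treat donors as your replicates.

Before scaling up, run your existing four drugs once in both formats to confirm that they agree. If time is still tight, screen the new drugs at two concentrations and save full curves for the hits.

If a new drug takes MitoSOX close to background, it may be quenching the dye. Compare dye with and without that drug in cell-free buffer, using xanthine and xanthine oxidase to supply superoxide, and if it interferes, try washing it out before staining.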